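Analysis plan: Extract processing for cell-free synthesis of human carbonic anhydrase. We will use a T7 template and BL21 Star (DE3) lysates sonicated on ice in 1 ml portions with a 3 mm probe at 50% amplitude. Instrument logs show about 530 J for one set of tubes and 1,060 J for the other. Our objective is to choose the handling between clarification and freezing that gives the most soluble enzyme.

The second set received twice the roughly optimal dose, so the usual advice to freeze this strain's extract directly may reverse. We will split each lysate, freezing half immediately and giving half a run-off treatment of one hour at 37°C and another spin.

We will calculate treated over untreated yield separately by dose, since pooling could mask a rescue, and test the interaction by ANOVA. We expect a benefit at 1,060 J/ml and little or none at 530 J/ml. Because prior support is limited, an independent preparation will check our choice.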